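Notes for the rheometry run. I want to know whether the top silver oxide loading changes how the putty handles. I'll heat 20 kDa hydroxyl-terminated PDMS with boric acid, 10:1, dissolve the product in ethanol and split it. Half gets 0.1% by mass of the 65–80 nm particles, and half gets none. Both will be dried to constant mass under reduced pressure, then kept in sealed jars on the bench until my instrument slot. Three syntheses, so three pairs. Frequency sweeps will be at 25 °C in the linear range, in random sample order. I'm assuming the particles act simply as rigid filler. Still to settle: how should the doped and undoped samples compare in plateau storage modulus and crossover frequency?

First we convert mass to volume, since that is what filler models use. Silver oxide is about seven times denser than the putty, so 0.1% by mass is roughly 0.014% by volume. The dilute-sphere rule, 2.5 times the volume fraction, gives about 0.035% stiffening.

That rule assumes separate particles in a continuous matrix. Do we have that? Our particles are much larger than the chains and roughly a micrometre apart, so bridging is implausible. They could slowly clump in storage, because the putty is a liquid at long times. But even loose clusters occupying ten times the solid volume would add only about 0.35%, against loading-to-loading scatter of typically a few percent.

Rheometry also assumes a stable specimen, whereas our reversible boron-oxygen links respond to water and ethanol. Unequal residues could shift the relaxation time, but splitting each batch, drying to constant mass and sealing the jars leaves little reason for a systematic difference.

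With the particles acting as rigid filler, we should expect plateau storage modulus and crossover frequency to be indistinguishable within each pair. The tiny reinforcement scales both moduli together, leaving their crossing point in place. Differences between syntheses will probably be larger, and the putty should handle the same.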